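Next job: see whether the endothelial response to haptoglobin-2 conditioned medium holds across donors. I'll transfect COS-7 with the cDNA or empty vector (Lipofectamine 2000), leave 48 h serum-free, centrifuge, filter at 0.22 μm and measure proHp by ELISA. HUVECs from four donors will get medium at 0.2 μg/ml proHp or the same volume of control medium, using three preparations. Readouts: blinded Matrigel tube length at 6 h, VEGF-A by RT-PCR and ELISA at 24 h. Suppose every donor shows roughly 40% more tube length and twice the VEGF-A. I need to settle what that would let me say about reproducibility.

Conditioned medium carries everything the COS-7 cells release, so the comparison measures the overall effect of expressing haptoglobin-2. Donors test biological consistency, and separate preparations test batch consistency. Could overexpression release other active factors? It could, but that would change the explanation for the response, and my question is whether the response to this medium repeats.

If the preparations agree, I can say that it is reproducible across all four donors tested: roughly 40% more tube length and twice the VEGF-A relative to empty-vector medium. I'll plot each donor's paired effect, show the spread between preparations, use n = 4 donors and describe the treatment as proHp-containing conditioned medium.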